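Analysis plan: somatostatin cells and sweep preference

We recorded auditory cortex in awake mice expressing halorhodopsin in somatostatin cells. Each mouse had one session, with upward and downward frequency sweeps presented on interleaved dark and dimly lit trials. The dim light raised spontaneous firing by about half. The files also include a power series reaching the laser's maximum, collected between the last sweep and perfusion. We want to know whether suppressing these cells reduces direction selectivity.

We will use the ordinary paired comparison of lit and dark trials.

A bright power series can undermine that comparison when it comes first. Strong loss of inhibition may leave cortex persistently bursty and unresponsive, so that both trial types sample an altered circuit. Evidence for this is thin and differs between labs, and anyone using that order should check dark activity against a pre-exposure recording. Our series followed the last sweep and cannot have affected the tuning data. It gives us no reason to exclude or repeat any session.

For each unit and condition, we will subtract that condition's firing rate in the 200 ms before sound onset and set negative responses to zero. Selectivity will be |U − D|/(U + D), where U and D are the upward and downward responses. It is undefined when both are zero. We will estimate the paired change and its confidence interval with units nested within mice, and report it as the effect of partial suppression.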